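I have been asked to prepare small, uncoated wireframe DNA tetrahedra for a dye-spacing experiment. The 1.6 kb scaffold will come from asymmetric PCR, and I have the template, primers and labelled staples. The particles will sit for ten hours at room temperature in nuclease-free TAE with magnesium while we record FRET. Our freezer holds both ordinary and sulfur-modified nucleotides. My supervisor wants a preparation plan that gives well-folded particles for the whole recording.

I will make the scaffold with ordinary dNTPs alone. Modification would matter if these tetrahedra were going into serum, where nucleases destroy most bare wireframe particles within ten hours. Then I would use about 15–20% α-thio-dNTPs to roughly double survival, and go no higher, because folding deteriorates well before PCR fails. But my particles will stay in nuclease-free buffer. There is nothing for phosphorothioate linkages to protect against, so I have no protection to balance against folding.

The usual preparation will do.

1. I will set up asymmetric PCR with a high-fidelity Taq blend, 200 µM of each normal dNTP, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄.
2. I will gel-purify the single-stranded product and measure its concentration. Each 50 µL reaction may give less than a picomole, so I will pool several.
3. I will anneal 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂, using our normal cooling ramp. I need one batch with only the donor and another with both dyes.
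4. I will remove free staples so that unbound dye does not distort the readings. Then I will check folding by gel and by atomic force microscopy, since a tidy band alone does not establish the shape.
5. I will record both batches at matched concentrations in the same buffer, keeping them sealed against evaporation. After subtracting the buffer blank, I will calculate E = 1 − I_DA/I_D, where I_DA is the donor intensity with the acceptor present and I_D is the donor intensity without it.

FRET reports only on the region near the dyes, so I will keep an aliquot to image after the recording. With clean tubes and tips, I expect the unmodified particles to last the session. I can book the thermocycler and start.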